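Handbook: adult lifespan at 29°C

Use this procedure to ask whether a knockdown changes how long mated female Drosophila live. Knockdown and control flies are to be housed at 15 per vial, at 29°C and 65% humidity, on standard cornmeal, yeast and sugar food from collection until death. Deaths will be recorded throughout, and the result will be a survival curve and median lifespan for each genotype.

1. Confirm what the flies will live on. Starvation assays at this temperature need a deliberate choice of medium, because unfed females of at least one genotype die faster on phosphate-buffered saline medium than on 2% agar with holidic diet minerals and buffer. The latter supports them for as much as ten days or so and is our choice for long fasts, with triglyceride and glycogen assayed near death before any claim of exhausted stores. Here the flies have complete food for life, so there is no starvation medium to choose.

2. Rear all genotypes at similar larval density and in a matched genetic background. Crowding and background can each alter lifespan independently of the knockdown.

3. Collect adults that emerge within one day, allow two days for mating and sort females under brief anaesthesia. This gives the groups the same age and mating history.

4. Set up about ten vials per genotype, including driver-only and RNAi-only controls. Code the labels so that expectations cannot influence scoring.

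5. Tip flies onto fresh food every second day, using the same batch for all groups. Larvae churn old food into a sticky surface that traps adults.

6. Record deaths at every transfer. Enter escapes and accidental deaths as censored observations, because those flies still tell you that they survived to that date.

7. Rotate the racks within the incubator. Small temperature differences between shelves can otherwise look like genotype effects.

8. Continue until the last fly dies, plot Kaplan–Meier curves and compare the knockdown with each control by a log-rank test. Inspect the vials separately as well, so that one bad vial does not drive the conclusion.

9. Record the food recipe and temperature with the medians, since lifespan depends on both. For this assay, order enough standard food for the whole run and keep every group on it.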